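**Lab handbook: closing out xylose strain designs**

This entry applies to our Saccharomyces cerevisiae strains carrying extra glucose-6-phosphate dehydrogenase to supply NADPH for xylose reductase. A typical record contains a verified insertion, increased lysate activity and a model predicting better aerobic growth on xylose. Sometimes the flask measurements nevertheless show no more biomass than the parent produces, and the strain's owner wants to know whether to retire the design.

1. Hold the design, because oxidative damage from added NADPH can conceal a growth advantage.
2. Grow three clones each of parent and derivative with 10 mg/L butylated hydroxytoluene or matched acetone, since protection might help either strain.
3. Compute derivative-to-parent biomass ratios. Credit a concealed advantage only when the protected ratio exceeds both one and the unprotected ratio, since shared improvement says nothing for the construct.
4. Measure oxidants with dichlorofluorescin diacetate, because labs see opposing effects and this may not apply on xylose. Levels that remain high leave the question open.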